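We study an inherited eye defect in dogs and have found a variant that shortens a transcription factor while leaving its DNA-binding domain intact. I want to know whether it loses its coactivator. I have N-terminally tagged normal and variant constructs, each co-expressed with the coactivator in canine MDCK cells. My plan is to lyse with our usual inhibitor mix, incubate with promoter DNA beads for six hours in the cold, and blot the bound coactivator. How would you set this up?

Add fresh MG-132 to 20 µg/mL in all lysates, including controls, on top of your usual mix, and maintain that level throughout binding. Routine inhibitors give little protection from the proteasome, which may consume the shortened factor even in the cold. You could then blame the defect on a lost contact when the bait simply vanished in your tube.

This remedy has little documentation, so try it beside DMSO alone. Blot complete bead suspensions at zero and six hours for the shared tag and coactivator. Each end/start ratio should approach one. If it does not, bind for less time or change inhibitors. Protein already lost inside the cells will not come back.

Choose a promoter site on which the normal factor recruits the coactivator, as monomer and dimer sites can behave differently.

Finally, the alleles may leave different amounts of coactivator in the lysate. Divide bound coactivator by its own input, subtract the coactivator-only ratio, and compare at similar bait recovery. For badly mismatched inputs, supply equal amounts of separately expressed coactivator.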